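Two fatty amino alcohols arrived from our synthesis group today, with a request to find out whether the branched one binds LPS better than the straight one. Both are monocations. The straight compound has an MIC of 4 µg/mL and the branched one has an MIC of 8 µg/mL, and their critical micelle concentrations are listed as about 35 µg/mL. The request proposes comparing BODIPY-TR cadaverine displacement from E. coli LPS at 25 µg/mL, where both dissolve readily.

Although 25 µg/mL is under the listed micelle threshold, it is about three to six times these MICs. Fluorescence can start falling near twice the MIC, at only half that threshold. The likely, though unconfirmed, reason is dye self-quenching inside micelles built from compound and LPS together, which a blank without LPS would miss. Unequal losses could hand me the wrong winner.

Sub-MIC doses should give useful signal, so I will use 0.5, 1, 2 and 4 µg/mL for the straight compound and 1, 2, 4 and 8 µg/mL for the branched one. The MIC is only a rough guide, so a preliminary titration to fourfold MIC, under identical assay conditions, will tell me whether to slide lower or add doublings.

For each well I will compute 100 × (sample − baseline)/(reference − baseline). The baseline is LPS with dye, and the reference also contains 60 µg/mL colistin. I will flag declines larger than replicate error, leave them unfitted and avoid calling the crest saturation. The verdict comes from equimolar points on the two upward slopes.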